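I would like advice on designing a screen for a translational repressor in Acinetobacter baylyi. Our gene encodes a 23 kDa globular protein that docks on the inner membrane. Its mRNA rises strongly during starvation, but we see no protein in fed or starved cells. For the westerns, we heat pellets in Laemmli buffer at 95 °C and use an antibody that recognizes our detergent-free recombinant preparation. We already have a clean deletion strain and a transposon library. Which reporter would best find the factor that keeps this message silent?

Hold off on the screen, because your only evidence for repression is a blank from boiled cells. That preparation can make a membrane-associated protein undetectable, even a small one that needs no detergent. You could spend months seeking a repressor of a message that is translated normally. Few data show how often this happens, but one blot will check your case.

1. Sonicate fed, starved and starved deletion cells on ice with protease inhibitors.
2. Put each extract, and your recombinant protein, into reducing Laemmli buffer and make two aliquots.
3. Leave one unheated for 10–15 minutes, and heat its twin at 95 °C for 5 minutes.
4. Run matched amounts at once on the same gel. Identify the target by its absence from the deletion, whatever its apparent size.

If an unheated band appears and follows the mRNA, the case for silencing disappears. If both preparations stay blank, examine unboiled membranes and determine your detection limit in spiked, unboiled extract. Then consider a translational reporter fusion, remembering that low abundance or rapid turnover could also explain an undetected protein.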